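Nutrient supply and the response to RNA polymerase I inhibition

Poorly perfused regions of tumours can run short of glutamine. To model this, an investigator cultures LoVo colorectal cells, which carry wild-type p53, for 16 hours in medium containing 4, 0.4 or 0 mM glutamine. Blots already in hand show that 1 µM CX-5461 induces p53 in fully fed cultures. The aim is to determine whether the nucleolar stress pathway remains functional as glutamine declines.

The conventional design holds the drug concentration constant across media. Its weakness is that equal concentrations need not produce equal stress. In glutamine-deprived cells, 1 µM may lower pre-rRNA so little that p53 remains at baseline, despite ongoing production of uL5 and uL18. The pathway has then gone untested.

Each medium therefore requires its own dose series. Expose cultures to vehicle and 1, 2.5, 5 and 10 µM for eight hours, and harvest without refeeding. Quantify p53 by immunoblot and pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, expressing both relative to the matching vehicle. Adopt the smallest dose that moves both. Without glutamine this may be near 10 µM, a provisional figure that must be checked for each line.

Two unchanged readouts suggest inadequate dosing. A downstream defect becomes plausible only when pre-rRNA declines without p53 accumulation. Where p53 does recover, examine γH2AX, dependence on uL5/uL18 and the response to separately titrated BMH-21, because CX-5461 also acts on topoisomerase II.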